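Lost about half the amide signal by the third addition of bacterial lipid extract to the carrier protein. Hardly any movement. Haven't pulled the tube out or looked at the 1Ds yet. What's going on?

Most likely the protein is binding to vesicles or other large lipid aggregates. The bound fraction tumbles too slowly to see, leaving free protein at its usual shifts. Precipitation looks the same in an HSQC, though, so check the tube and the 1Ds before adding more.

- With binding, expect a clear or evenly opalescent sample and weaker protein methyls, while buffer peaks stay sharp. Flexible tails often remain visible.
- Flakes or sediment suggest precipitation. Spin briefly and run pellet and supernatant on a gel, remembering that large liposomes can pull bound protein down too. Check the pH and any solvent carried in with the extract.
- If buffer peaks have also weakened or broadened, suspect the measurement. Retune, reshim, recalibrate the pulses and confirm that scans and gain match. Correct for dilution as well.

If it looks like binding, plot corrected intensity against added lipid for each residue. Uniform loss reports the bound fraction, while a patch that fades early suggests exchange broadening near a contact site.

For the next run, dry off all solvent, resuspend the extract in the protein's dialysis buffer and use smaller steps alongside a buffer-only control. To see the bound state, try delivering the lipid in a mild detergent or small bicelles and recording a TROSY.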